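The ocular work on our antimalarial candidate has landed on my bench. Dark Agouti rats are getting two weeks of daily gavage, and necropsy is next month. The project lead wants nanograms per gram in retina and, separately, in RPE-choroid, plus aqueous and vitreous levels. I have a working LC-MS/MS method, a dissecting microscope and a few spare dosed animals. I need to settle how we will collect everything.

Many antimalarials bind melanin, and these rats are pigmented. If the dark layer holds 200 times the retinal concentration, leaving 1% behind gives me 1 + 0.01 × 199, or triple the truth. I can't trust a fresh peel to be cleaner than that.

So I need firmer tissue. Straight after euthanasia, I'll tap and freeze both fluids while the orbit still supports the globe. Each eye then gets 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin, on its own timer so that none turns brittle. I'll blot it, remove the front and lens, quarter the cup, clear the vitreous, lift the retina and peel the RPE-choroid. Heavily speckled retina gets discarded before weighing, and sections will show how well I did.

Will the bath steal my drug? It probably takes little from pigmented eyes, though few compounds have been checked. In the spares, I'll fix only one eye and calculate 100 × fixed/fresh concentration for the undivided posterior wall. That won't reveal shifts between layers. I'll also confirm beforehand that my solvent releases drug from melanin.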